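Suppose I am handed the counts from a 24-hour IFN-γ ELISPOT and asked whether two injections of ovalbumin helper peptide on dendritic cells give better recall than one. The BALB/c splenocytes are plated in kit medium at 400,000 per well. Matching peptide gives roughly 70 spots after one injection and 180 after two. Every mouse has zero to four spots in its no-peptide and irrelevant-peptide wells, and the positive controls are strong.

A rushed answer would overstate the precision by treating replicate wells as separate animals. I need one recall value for each mouse.

Can I get that by ordinary subtraction? The time to hesitate is when kit medium gives high no-peptide counts, which it can do in a single immunization group. Those spots are easily mistaken for activation in the animal, and taking them away may remove real responders too. That is when I would compare the cells in kit medium and serum-free RPMI.

Here, though, no mouse in either group exceeds four spots without peptide. There is no high background to explain, and subtracting so little barely changes a count of 70 or 180. The kit medium stays, and nothing needs replating.

I will average each animal's replicate wells, subtract its no-peptide mean, and multiply by 2.5 to get spots per million cells. Then I will report the difference between one and two injections with a confidence interval, listing each mouse's control counts alongside.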